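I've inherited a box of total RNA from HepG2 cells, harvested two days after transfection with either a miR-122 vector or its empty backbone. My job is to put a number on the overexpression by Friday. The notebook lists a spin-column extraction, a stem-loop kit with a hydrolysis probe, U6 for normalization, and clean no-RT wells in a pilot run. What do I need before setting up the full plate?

I need DNase, since vector probably came through those columns. Its precursor sequence can light up this kind of assay, probe or not. The pilot doesn't clear it, because that artifact mostly needs the RT step.

I'll digest 5 µg with 4 units for an hour at 37°C, add EDTA, and inactivate at 75°C for 10 minutes, carrying an enzyme-free aliquot alongside. Then I'll reverse transcribe 10 ng of each. Using miR-122 minus U6 as ΔCt, I can estimate inflation as 2^(ΔCt digested − ΔCt mock). Friday's number will come from digested RNA.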